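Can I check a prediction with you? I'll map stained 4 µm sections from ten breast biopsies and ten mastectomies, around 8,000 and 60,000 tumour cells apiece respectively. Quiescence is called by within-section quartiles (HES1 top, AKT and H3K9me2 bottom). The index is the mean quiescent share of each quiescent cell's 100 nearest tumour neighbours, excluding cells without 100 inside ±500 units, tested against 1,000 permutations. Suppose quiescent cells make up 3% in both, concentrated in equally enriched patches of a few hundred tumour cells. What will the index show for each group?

What I notice first is the 7.5-fold difference in cell numbers, because some clustering scores grow with the number of points, and that could make mastectomies look different just for being bigger. Would yours? It's a proportion among a fixed 100 neighbours, averaged over quiescent cells. More tissue gives you more neighbourhoods to average, roughly 1,800 against 240, without changing what any one contains. Looser or tighter packing changes how far away the hundredth neighbour is, but not the quiescent share. The permutation baseline is also the same, since shuffling labels gives about 3% in either specimen.

For size to matter, the neighbourhood would have to cover much of the section, or the edges would have to remove a very unrepresentative set of cells. A hundred cells is only about 1% of a biopsy section, and fits within a patch of a few hundred. Those patches would be roughly 200 to 300 µm across in solid tumour, against a core about a millimetre wide. Some will be clipped, and the ±500 rule may drop a few more peripheral or isolated cells in biopsies, but that should be minor beside the enrichment itself.

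So I'd expect the index to be well above 3% and about equal in the two groups. It will sit somewhat below the true within-patch share, because cells near a patch border have neighbours outside it. As a rough example, if the quiescent cells all lay in 300-cell patches that were 20% quiescent, both groups would score around 15%.

The difference will be in precision. In that example a biopsy holds about four patches and a mastectomy about thirty, so biopsy values will scatter more and have wider permutation distributions. With enrichment like that, sections of both kinds should still beat essentially all 1,000 shuffles, giving p of about 0.001 and the same degree of clustering.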